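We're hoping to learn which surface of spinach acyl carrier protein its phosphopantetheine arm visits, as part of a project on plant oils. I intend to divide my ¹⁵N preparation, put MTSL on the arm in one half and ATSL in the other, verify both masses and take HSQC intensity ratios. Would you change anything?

I'd use one sample. On mACP9's arm, ATSL doubles amide peaks, including those most affected by the spin label, while the mass looks perfect. My own view is that the arm settles into two docked poses. Reduced MTSL gives single peaks there, and your protein might respond similarly.

Record the paramagnetic data, then add a fivefold molar excess of ascorbic acid for two hours at 25 °C. Once recovery plateaus, overlay the HSQC on the probe-free spectrum at matched pH and temperature. If the peaks are single, full-strength and scarcely moved, use them as your denominators.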